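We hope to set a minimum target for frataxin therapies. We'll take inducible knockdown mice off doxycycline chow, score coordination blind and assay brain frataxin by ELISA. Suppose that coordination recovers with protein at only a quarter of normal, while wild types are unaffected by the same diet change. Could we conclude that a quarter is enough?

Your threshold would assign the whole improvement to one of two simultaneous changes. When removing an inducer also unburdens a weakened system, a trivial gain in protein can look potent. Unaffected controls don't exclude this, because they lack the weakness.

Doxycycline hampers mitochondrial translation and may be especially hard on frataxin-deficient mice. A quarter might truly suffice, but you could also be measuring drug relief and setting the target too low. Results elsewhere are mixed, so this needs checking in your hands.

Estimate the threshold by raising frataxin with doxycycline held constant. Randomize impaired mice to empty vector or graded doses of an shRNA-resistant frataxin AAV, from roughly a quarter of normal to as near normal as the heart tolerates. Confirm delivery to the affected cells, and run withdrawal alongside for about twelve weeks. Your target gains support if a quarter also works in mice still taking the drug.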